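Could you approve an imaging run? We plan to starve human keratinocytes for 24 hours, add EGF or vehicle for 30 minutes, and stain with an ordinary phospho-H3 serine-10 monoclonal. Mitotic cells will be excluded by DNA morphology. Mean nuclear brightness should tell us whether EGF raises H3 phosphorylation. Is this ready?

Bright dividing cells are the usual concern, but you already exclude them. I'm more interested in your equating brightness at one epitope with amount, since a chemical decoration can make an abundant target unrecognizable. In oat grain, cell layers containing the polysaccharide xylan stay almost unstained by its antibody until treated with alkali, probably because acetyl groups cover it.

On H3, dimethylated lysine 9 blocks many serine-10 antibodies. In starved fibroblasts, EGF's detectable effect can be confined to tails bearing that methylation, so your nuclei might respond without brightening. Findings vary between labs, and keratinocytes need their own test.

Add parallel wells stained for the dual mark, H3K9me2S10ph. First confirm on peptide spots that this antibody binds the doubly modified tail and ignores unmodified and singly modified ones. Keep your conventional stain, and examine both marks separately before calling phosphorylation unchanged.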